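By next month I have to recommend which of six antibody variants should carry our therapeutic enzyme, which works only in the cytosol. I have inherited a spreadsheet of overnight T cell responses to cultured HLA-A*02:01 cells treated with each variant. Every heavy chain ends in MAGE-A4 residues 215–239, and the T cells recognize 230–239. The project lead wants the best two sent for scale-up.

I should rebuild the reporters with a native C-terminal tail, ending around residues 252–255, and rank the variants again before committing to scale-up. The present fusions stop exactly where the epitope does, so they can load surface HLA from outside. That route could supply most of each value in the spreadsheet, and I might pick a carrier that leaves our enzyme in endosomes. With a tail, the epitope needs a proteasomal cut, which makes the response depend on reaching the cytosol. Adding controls to the old constructs would only expose the background.

I can keep the start at 215, since that already provides 15 native upstream residues. On one escape-competent variant, I will try ends at 246, 249, 252, and 255, giving tails of 7, 10, 13, and 16. I won't go shorter, because a stub can block surface loading yet fail to be processed. The guidance on lengths comes from only one other epitope and one platform, so this screen matters.

Each fusion will go onto cells at 0.2–1 µM, for 3 hours at 4 °C in one plate and 18 hours at 37 °C in another. I will take the most active one that leaves the cold plate negative.

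Before trusting it, I need baseline responses from an escape-deficient carrier with that insert and from receptor-negative HLA-A*02:01 cells given the active fusion. TAP knockout should remove much of the presentation. Blocking the proteasome, ERAP1, or ER-to-Golgi traffic should each remove nearly all activation without affecting pulsed minimal peptide, and a partial effect would point to more than one route. I will measure interferon-gamma because toxic inhibitors distort killing.

Then I will put the validated insert on all six variants, compare matched doses, and nominate the top two. That ranking will describe delivery in culture, so the finalists will still need testing with the enzyme attached.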